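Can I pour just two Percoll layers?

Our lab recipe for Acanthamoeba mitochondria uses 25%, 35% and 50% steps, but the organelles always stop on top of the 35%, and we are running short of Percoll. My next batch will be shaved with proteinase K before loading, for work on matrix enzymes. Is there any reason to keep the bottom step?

Keep the 2 mL layer of 50%, and expect to harvest directly above it. Shaved mitochondria can cross the 35% layer intact, so without that cushion they may end up at the tube bottom. The protease probably severs links to light membrane fragments that buoyed your earlier preparations. Pour a matching gradient for an unshaved aliquot, which should stay at 25%/35%. Because the evidence is limited to a single strain, save both interfaces, compare mitochondrial and contaminant markers, and confirm integrity by protease protection before choosing your fraction.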